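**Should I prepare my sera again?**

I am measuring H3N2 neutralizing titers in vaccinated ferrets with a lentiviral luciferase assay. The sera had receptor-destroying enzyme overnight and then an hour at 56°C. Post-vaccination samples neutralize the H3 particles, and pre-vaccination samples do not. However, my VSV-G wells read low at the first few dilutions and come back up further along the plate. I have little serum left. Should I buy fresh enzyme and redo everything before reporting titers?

**Best answer:** Save your serum for testing a different control. Ferret sera can inhibit VSV-G pseudotypes nonspecifically after exactly that treatment, so the dip does not show that your enzyme failed.

Try particles carrying RdPro, an envelope derived from feline RD114. Ferret sera reportedly leave it alone, although little has been published and you should check this yourself. Run it alongside VSV-G with several paired bleeds, keeping your cells, backbone, and treatment unchanged and starting at your strongest serum concentration. Work out 100 × (reading with serum − background) / (reading without serum − background) for each virus. You want values close to 100%, within your no-serum replicate noise, with no slope across dilutions.

If RdPro passes, your clean pre-vaccination curves suggest a quirk of VSV-G, and you can keep the H3 titers. If it drops too, look for cytotoxicity or general inhibition.

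If you cannot get RdPro, normalize to no-serum wells and use the paired bleeds as evidence of specificity. Do not divide by those VSV-G readings.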